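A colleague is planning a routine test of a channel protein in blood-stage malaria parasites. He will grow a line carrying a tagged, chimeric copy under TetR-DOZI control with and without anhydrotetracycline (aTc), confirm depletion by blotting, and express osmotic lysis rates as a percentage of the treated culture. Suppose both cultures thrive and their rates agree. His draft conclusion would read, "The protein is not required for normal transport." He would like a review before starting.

The design can measure depletion, but it cannot support the word "normal". A Plasmodium falciparum line of this type can be impaired on aTc and show no detectable further change after losing about 90% of the protein. Not every regulated line need behave that way, but setting the treated culture to 100% would conceal it if his does. Thriving cultures are no guarantee of normal transport.

The essential revision is to include the unmodified parent, and I recommend the following order of work.

1. He should grow the parent beside both engineered arms, using 2 μM aTc for the treated arm. A second parental flask with aTc controls for the drug.

2. He should lyse stage-matched cells in 280 mM sorbitol without inhibitors in at least three independent trials, recording activity as the reciprocal of the half-time.

3. He should compare each arm with the parent first, and the arms with each other afterwards. If aTc shifts the parent, he must adjust the dose or correct for the shift.

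4. If the treated line is low, he should blot it against the parent with an antibody to the native protein. A second clone or a tag-only line should come before any claim about protein amount, since the alteration itself, lingering effects of drug selection or a clonal quirk might be responsible. He should not rely on more aTc, as limited evidence from one clone suggests that 4 μM is toxic without restoring transport.

5. If withdrawal changes nothing detectable, the remaining protein may be sufficient. A knockout in the same background is a workable follow-up, though it costs another line. He should also check paralogue transcripts for possible compensation.

If the treated line matches the parent within a preset margin, he can keep it as his reference. If both arms are equally low, he should replace his sentence with, "The line has impaired transport, and depletion had no detectable further effect."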